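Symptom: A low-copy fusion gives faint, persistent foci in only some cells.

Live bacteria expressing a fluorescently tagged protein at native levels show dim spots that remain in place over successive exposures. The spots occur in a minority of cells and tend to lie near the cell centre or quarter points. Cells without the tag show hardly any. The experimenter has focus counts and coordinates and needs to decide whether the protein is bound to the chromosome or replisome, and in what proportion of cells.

Possible cause: The fluorophore may generate such foci without any binding partner attached. This can affect on the order of 30% of cells even when the untagged rate is under 1%. The mechanism is unknown and reports conflict. Brighter foci or validated single-molecule tracking may discriminate better, so test your own system.

Remedy:

1. Make the essential control by deleting the target's coding region from the fusion while preserving its transcription and translation signals. Compare growth and brightness with the fusion strain. Do this for every promoter, because a background value taken from another construct may be far off.

2. Establish sensitivity using tagged replisome proteins of known stoichiometry, such as DnaX or HolD at three to four copies and HolA at one. A single copy may be indistinguishable from background.

3. Prepare non-replicating samples by washing stationary-phase cells and keeping them in salts. Verify the absence of growth and the loss of specific foci in the positive controls. Be cautious with temperature-sensitive replication alleles, since heating to 42°C can itself suppress foci.

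4. Keep stable and transient foci in separate counts. Across independent experiments, compare the fraction of cells with stable foci for the fusion (f) and the free fluorophore (b). Distrust gaps as small as the replicate variation, often several percentage points. For a clear gap, (f − b)/(1 − b) approximates the fraction with detectable specific foci, if these arise independently of background.

5. Test positions against chance, calculated as total window length divided by nucleoid length. Background foci also avoid the poles, so most can land in the expected windows.

Interpretation: Replication-associated binding requires a score above both the free-fluorophore and non-replicating controls. An excess that remains without replication leaves fork binding unresolved, since slow diffusion or nonspecific DNA binding could explain it. If there is no excess, state that binding was undetected at your calibrated copy number. Smaller numbers, short visits, and occupancy of a minority of forks are still possible. Never present the uncorrected percentage as a lower bound.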